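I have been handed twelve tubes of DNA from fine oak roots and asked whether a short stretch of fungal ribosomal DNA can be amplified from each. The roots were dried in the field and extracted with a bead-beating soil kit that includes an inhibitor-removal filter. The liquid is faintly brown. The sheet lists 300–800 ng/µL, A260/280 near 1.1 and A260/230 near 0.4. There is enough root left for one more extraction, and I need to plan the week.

My first impulse is to extract again, but those ratios cannot tell me whether Taq will work. Oak roots are full of phenolics, and something that absorbs ultraviolet light need not inhibit polymerase once diluted. These preps have been through inhibitor removal, and my short, multicopy target needs little template. I will try a PCR before touching the spare roots.

I will divide each reading by 20 to get its dilution factor, so a tube reading 600 ng/µL gets diluted 30-fold. The readings probably overstate the DNA, but dilution also thins any inhibitors. I will put 2 µL into each 25 µL reaction and include positive and no-template controls. A distinct band of the expected size, with a blank no-template lane, means I keep that extract.

For any failure, I will try more and less template and spike a reaction with amplifiable DNA. A suppressed spike indicates inhibition, while a working spike suggests too little target.

I am borrowing this approach from limited experience with coffee roots, so my gel must settle whether it holds for oak.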